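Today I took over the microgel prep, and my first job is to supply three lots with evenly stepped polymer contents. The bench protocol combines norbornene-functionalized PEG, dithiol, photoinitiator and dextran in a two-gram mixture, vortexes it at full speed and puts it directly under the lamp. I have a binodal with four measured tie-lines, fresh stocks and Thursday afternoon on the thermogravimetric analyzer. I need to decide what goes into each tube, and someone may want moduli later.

The decision that counts is to spread overall PEG, P, over at least a twofold range. I'll use 44, 70 and 106 mg per two grams, giving 2.2, 3.5 and 5.3 wt%. Even that will probably separate the pellets by less than twofold.

Assigning one tie-line to each lot would look tidy, but the endpoints tell me what settled phases contain. Hard mixing apparently pulls the droplets toward the average composition, and the lamp fixes them there. Different endpoints could easily yield indistinguishable lots.

I still need the diagram for choosing dextran. All three points must lie well beyond the binodal, with the dextran-rich phase dominating, and it's fine if they share a line. For each I'll note the volume of dextran-rich phase per volume of PEG-rich phase: VR = [(Pt − P)/(P − Pb)] × 0.91. Here Pt is PEG in the PEG-rich phase, Pb is PEG in the dextran-rich phase, and 0.91 corrects for density.

I'll move the vortexer beside the lamp and process tubes singly. A tube left waiting a long time can give a more concentrated pellet, and one forgotten for an hour may give next to none.

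On Thursday I'll run washed, fully swollen pellets, all centrifuged alike. Polymer fraction is the loss between about 350 and 425 °C over the starting wet mass. I'll label it as a pellet value, since it counts interstitial water. A linear fit against P, with a free intercept, will give me the recipes for even steps.

Nobody has handed me direct proof of homogenization, and the rule has a small evidence base. A fourth tube at 3.5% on another tie-line should match the middle lot. If it follows its endpoint, I may be closer to equilibrium. Leaving my PEG range, or about 22–39% dextran, means recalibrating.

If moduli are requested, I'll vary dextran at constant P, fit against both P and VR, and predict held-out formulations. Annealed-scaffold rheology will back up the scattered single-particle readings.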